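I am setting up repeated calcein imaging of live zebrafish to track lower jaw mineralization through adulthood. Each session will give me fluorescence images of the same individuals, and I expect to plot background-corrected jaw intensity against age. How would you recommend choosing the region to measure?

Choose a region that leaves out the breeding tubercles. These skin spikes have dead, keratinized tips that absorb calcein. Their signal vanishes within a day of shedding and takes 7–14 days to return, imitating mineral loss and recovery even after background correction.

Map them at every session in both sexes. With confocal stacks, mask the skin before projection and measure the bone beneath. With widefield images, omit everywhere tubercles ever appear, stained or unstained, along with their halo. Check your approach against histology, because these exclusions still need validation.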